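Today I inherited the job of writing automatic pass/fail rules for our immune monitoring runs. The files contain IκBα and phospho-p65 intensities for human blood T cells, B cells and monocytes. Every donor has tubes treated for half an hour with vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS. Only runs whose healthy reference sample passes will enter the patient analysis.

I first need to define a good PMA tube. Allowing many unshifted T cells because ionomycin is absent would pass faulty runs. That requirement concerns cytokines, whereas PMA alone triggers NF-κB in virtually every T and B cell.

I'll require both populations to lose IκBα and gain phospho-p65 against their own vehicle, and flag any large stationary subset. I'll judge monocytes on LPS, since PMA won't move them robustly. These patterns have limited donor support, and shifted peaks can overlap vehicle, so I'll set numerical cutoffs from a pilot.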